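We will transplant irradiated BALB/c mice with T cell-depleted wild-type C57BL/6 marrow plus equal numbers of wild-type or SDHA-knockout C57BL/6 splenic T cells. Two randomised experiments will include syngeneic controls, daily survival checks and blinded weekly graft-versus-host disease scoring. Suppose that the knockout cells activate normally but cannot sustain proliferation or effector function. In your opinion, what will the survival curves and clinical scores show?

C57BL/6 into BALB/c is a full MHC mismatch, H-2b into H-2d, and it reliably produces acute graft-versus-host disease at customary T cell doses. Because the marrow is depleted of T cells, disease depends on the added splenic cells. These must recognise host antigen, expand extensively and maintain an attack on the gut, liver and skin. The knockout cells would complete the first step but fail at the later ones, so normal activation would do little to preserve their ability to cause disease. The wild-type marrow should restore blood production in every group.

One might ask whether a difference would be peculiar to this strain pairing. Both donor populations are C57BL/6 and face the same host antigens after the same conditioning, so the pairing cannot itself create a difference between the arms. Another combination might alter the tempo or the size of the benefit, but sustained expansion and effector function are needed for acute disease across such models. Strain choice therefore does not change the prediction.

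All groups may lose weight and score mildly during the first week because of irradiation. Syngeneic controls should then recover, with survival at or near 100%. Recipients of wild-type T cells should develop progressive weight loss, hunching, ruffled fur and diarrhoea, perhaps after a brief rebound. Most should die or reach humane endpoints over roughly two to eight weeks, depending on the T cell and radiation doses.

Recipients of knockout T cells should have significantly lower clinical scores and markedly better survival, with the curves separating from about the second week. Early activation may cause mild, transient illness, but most of these mice should survive the observation period, tracking much closer to the syngeneic controls than to the wild-type group.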